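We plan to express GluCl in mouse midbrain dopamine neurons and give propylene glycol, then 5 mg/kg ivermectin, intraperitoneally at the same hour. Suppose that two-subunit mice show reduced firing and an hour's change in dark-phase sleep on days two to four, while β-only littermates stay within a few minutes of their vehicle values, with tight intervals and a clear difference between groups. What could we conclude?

Any claim based on drug minus vehicle invites the question of whether the drug reached the outcome another way. The calcium chelator BAPTA-AM, for instance, overstates calcium's specific role in clearing mitochondria at doses that also stop general autophagy. Ivermectin's equivalent occurs at 10 mg/kg, where it can increase waking and reduce NREM and REM sleep unaided, imitating the silencing of sleep-promoting cells.

Such an effect would also appear in mice without a working channel, and yours would show none. That fits your dose, which lies in the apparently narrow window between the disruptive 10 mg/kg and the ineffective 2.5 mg/kg. Keep 5 mg/kg and take the ordinary reading: silencing these neurons changes dark-phase sleep.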